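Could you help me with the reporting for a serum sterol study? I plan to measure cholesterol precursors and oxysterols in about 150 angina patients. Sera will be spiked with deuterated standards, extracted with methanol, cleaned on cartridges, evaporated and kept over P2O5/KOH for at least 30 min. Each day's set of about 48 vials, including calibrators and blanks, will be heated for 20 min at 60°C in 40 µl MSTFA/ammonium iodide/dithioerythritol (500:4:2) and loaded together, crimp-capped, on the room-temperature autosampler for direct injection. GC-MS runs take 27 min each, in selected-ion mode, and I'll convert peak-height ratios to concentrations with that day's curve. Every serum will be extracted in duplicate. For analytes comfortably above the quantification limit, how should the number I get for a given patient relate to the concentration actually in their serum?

Each patient's number should be a good estimate of the concentration in that serum, within ordinary analytical error. Well above the quantification limit, a rough expectation is agreement within 10–15%, with your own validation supplying the actual figure. Since there is no hydrolysis step, the quantity measured is the free, unesterified sterol.

The deuterated standards go in before extraction, so losses during clean-up and evaporation, and variation in injection volume, largely cancel in the ratio. Calibrators derivatized in the same batch then convert that ratio to concentration under that day's conditions. Peak heights work well for resolved peaks of consistent shape.

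The timing deserves a moment's thought, because 48 runs at 27 minutes leave the last vial waiting about 21 hours. For injection order to matter, the derivatives would have to break down appreciably in that time, and at a different rate from their internal standards. The main threat to sterol trimethylsilyl ethers is water, but your extracts are thoroughly dried, crimp-sealed and sitting in a large excess of MSTFA, which scavenges stray moisture and keeps them silylated. They should comfortably last a day at room temperature. Any slight loss would also be shared by the deuterated standards, almost exactly for a matched analogue, leaving the ratio essentially unchanged. A serum injected last should therefore read the same as if it were injected first, and you can load each set together as planned.

Report the mean of each patient's duplicate extractions as the free serum concentration, with no correction for autosampler position. In the methods, give the internal standard, calibration range, quantification limit and duplicate coefficient of variation for each analyte.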